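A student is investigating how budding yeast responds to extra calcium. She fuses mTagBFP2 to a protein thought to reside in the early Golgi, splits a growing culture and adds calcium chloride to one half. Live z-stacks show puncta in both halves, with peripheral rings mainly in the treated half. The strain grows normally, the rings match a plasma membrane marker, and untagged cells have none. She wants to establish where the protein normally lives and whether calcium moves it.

Question 1. How can images like these arise?

Calcium may move the protein, or the tag may create the rings. Many mTagBFP2 fusions to internal proteins also appear at the plasma membrane, and the same strain can show this in one experiment but not the next. If it happens to appear in the treated sample, it looks like trafficking. Her untagged cells exclude only autofluorescence, her marker only locates the signal, and cells can grow well with a misplaced protein. The artifact has been described only qualitatively, by one laboratory, and its cause, frequency and behavior under stress are unknown.

Question 2. What would distinguish the two explanations?

She needs another fluorophore, so moving mTagBFP2 to the other end will not do. She should make a GFP fusion with identical promoter, linker, terminus and copy number. Both strains should be imaged alongside each other, with and without calcium, on a minimum of three days, with the share of ringed cells scored day by day. An unrelated mTagBFP2 fusion is a helpful addition, but its lacking rings would not vindicate hers.

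Rings that repeatedly follow calcium with GFP too support relocalization, because agreement between tags is stronger than either alone. Rings seen only with mTagBFP2 indicate a probable artifact. Meanwhile, she should record them as possibly tag-dependent and infer nothing about trafficking.

Question 3. Can she still use the puncta?

Often she can, after validating them separately. She should compare them with markers for the early Golgi and other punctate organelles in three replicates of about 30 cells each, regarding late Golgi and early endosomes as one compartment. A match requires a shared z-section and overlap of more than half the area. She then divides matched puncta by all puncta in each channel, trusting the channel with fewer puncta if brightness is unequal. Her targets are above 44% for the early Golgi and below roughly 5% elsewhere.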